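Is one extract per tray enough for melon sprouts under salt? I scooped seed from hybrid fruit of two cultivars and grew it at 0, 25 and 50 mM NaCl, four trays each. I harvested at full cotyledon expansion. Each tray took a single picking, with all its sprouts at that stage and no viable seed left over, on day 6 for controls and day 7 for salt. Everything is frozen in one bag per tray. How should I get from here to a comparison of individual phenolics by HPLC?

Yes, one extract per tray suits this material.

The thing to check with saved seed is whether a tray produced successive waves of sprouts. Those reaching the same stage a week apart can differ in phenolics more than moderate salt treatments do, and may react differently to salt. In that case you would bag the waves separately and put harvest cohort in the model. But each of your trays was ready all at once, with nothing left to come up. Your bags contain no mixture of early and late sprouts, and you left no slow group behind.

Go ahead in the usual way.

1. Freeze-dry each bag's contents, making sure that all samples consist of the same organs, and record the dry mass.
2. Grind each sample to a uniform powder. Extract a fixed amount, around 0.1 g, using the same solvent, volume and time throughout.
3. Inject the extracts in random order with standards and blanks, and convert peak areas to amounts per gram of dry tissue.
4. Average any repeat injections. Your replicate is the tray, so you have 24 observations per compound.
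5. Fit salt, cultivar and salt × cultivar for each compound and chemical class. Inspect the residuals and take logs if the spread grows with the mean. With one value per tray, you need no random tray term.
6. Compare each dose with its cultivar's control, give confidence intervals, and adjust for multiple testing.

Mention in your methods that the salted trays took one more day. A short delay of the whole tray is normal under salt, and your comparison describes sprouts at the same stage, with that delay as part of the treatment's effect. It gives you no reason to subdivide the trays.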